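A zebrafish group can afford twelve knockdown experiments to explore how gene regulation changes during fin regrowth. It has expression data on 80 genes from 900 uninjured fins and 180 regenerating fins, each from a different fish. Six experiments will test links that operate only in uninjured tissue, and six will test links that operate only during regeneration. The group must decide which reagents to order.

Question 1. What matters most in drawing up the order?

Give each shortlist its own resampling scheme. For uninjured-only candidates, bootstrap both datasets at full size, fit a causal graph per resample, and sort edges by uninjured frequency minus regenerating frequency. For regeneration-only candidates, start from the regenerating bootstrap frequency and subtract the frequency across many sets of 180 uninjured fins, selected without replacement.

Question 2. Why not use 180 fins per group throughout?

That would curb a real problem, namely that weak links common to both tissues surface more readily among 900 fins. However, true uninjured-only links would fade too, and that loss ordinarily dominates. Regeneration-only links escape this penalty because the data that reveal them stay whole.

Question 3. Should the top six on each list go straight to the bench?

First simulate known network pairs with 900 and 180 observations and see how often the leading candidates are right. Shared links can still pass as uninjured-only. For the regeneration list, also try bootstrapping all 900 fins. Matching tends to tie or win on AUROC, but six experiments demand precision, where the evidence is mixed.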